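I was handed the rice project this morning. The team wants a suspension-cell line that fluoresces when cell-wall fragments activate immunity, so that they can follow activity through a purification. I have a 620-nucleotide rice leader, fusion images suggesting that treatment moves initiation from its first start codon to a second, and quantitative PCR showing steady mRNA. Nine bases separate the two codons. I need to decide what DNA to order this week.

Most people would add a single base between the starts and put the reporter at the second, and that was my first thought too. But that only spoils the product of ribosomes that use the first start. Any that slip past will make reporter, and my inactive fractions will sit on a glowing baseline.

I therefore need a better decoy. I will give the first start a strong plant Kozak context, with plenty of adenines and a purine at −3. I feel some reluctance, since I need ribosomes to skip this codon after treatment, but elicited skipping can persist at a strong start. I will also add 15 spacer nucleotides as five histidine codons. Doing both is the main decision, because I should expect some glow with either one alone.

With the frameshifting base, my gap is 9 + 15 + 1 = 25. That is not divisible by three, as required. I will read through the junction to make sure that I have created no new start and that the decoy runs past the beginning of the reporter without stopping. An earlier stop could let ribosomes reinitiate.

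All 620 nucleotides stay, since trimming could lose the switch. The rice coding region can go, unless I find evidence that a hairpin there matters. I would likewise preserve any necessary upstream open reading frame.

The approach comes from just one leader with an unknown mechanism, so I will also order frameshift-only, context-only and spacer-only constructs, plus in-frame partners as positive controls. Each gets mock and elicitor treatment. I will blot as well as image, and repeat the PCR to see that protein climbs without its message. I will judge background in established lines, because Agrobacterium might provoke a response. If the cells leak or respond feebly, I will try spacers of 12, 18 and 21 and adjust the context.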